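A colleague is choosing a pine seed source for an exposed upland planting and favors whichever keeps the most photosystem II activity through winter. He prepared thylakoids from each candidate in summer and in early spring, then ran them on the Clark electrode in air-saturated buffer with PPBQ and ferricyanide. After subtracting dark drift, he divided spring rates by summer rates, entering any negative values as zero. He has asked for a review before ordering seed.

The order should wait. His acceptors and drift correction leave pine's light-driven oxygen uptake in every trace. It trims summer signals and can outrun spring production, so a source scored as zero may have working photosystem II masked by strong consumption.

He should repeat both seasons under oxygen-free conditions. That means sparging the buffer with nitrogen to zero, injecting thylakoids in the dark, and sparging to zero once more to remove the oxygen they carry in. He should then seal, illuminate immediately, and rebuild the ranking from the initial linear slopes.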